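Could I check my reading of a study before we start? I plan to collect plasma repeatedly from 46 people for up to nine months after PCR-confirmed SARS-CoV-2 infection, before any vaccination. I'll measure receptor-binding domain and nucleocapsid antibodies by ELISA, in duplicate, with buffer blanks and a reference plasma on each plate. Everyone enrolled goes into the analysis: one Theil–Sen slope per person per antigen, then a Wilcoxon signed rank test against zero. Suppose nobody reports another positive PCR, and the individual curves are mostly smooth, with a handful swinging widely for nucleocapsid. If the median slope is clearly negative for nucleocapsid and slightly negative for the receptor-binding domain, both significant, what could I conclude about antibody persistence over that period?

You could conclude that antibodies to both antigens typically wane over the nine months, with a clear fall for nucleocapsid and only a slight one for the receptor-binding domain. Receptor-binding domain antibodies would be largely maintained over that period in these unvaccinated people.

The handful of swinging nucleocapsid curves makes me wonder about unrecognised reinfections, since you are keeping everyone in. Could those distort the trend? Reinfection would raise antibody levels, usually to both antigens, and push those people's slopes upward. That works against finding a decline, so it cannot explain your two negative results.

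Could it be hiding a steep fall in receptor-binding domain antibodies, then? That would need boosting in a sizeable share of the cohort, and mostly smooth curves argue against it. Theil–Sen slopes resist isolated odd points, and although a sustained boost could change one person's slope, a handful among 46 can only move the median a few places along the ranked values. At most, I would expect you to underestimate the waning slightly. I would keep everyone in, as planned.

Report each median slope with its confidence interval. If you fit log antibody levels, you can express the slopes as percentage loss per month, and a paired comparison of each person's two slopes will formally test whether nucleocapsid antibodies fall faster. The pattern you describe is one of fading nucleocapsid antibodies alongside comparatively durable receptor-binding domain antibodies.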